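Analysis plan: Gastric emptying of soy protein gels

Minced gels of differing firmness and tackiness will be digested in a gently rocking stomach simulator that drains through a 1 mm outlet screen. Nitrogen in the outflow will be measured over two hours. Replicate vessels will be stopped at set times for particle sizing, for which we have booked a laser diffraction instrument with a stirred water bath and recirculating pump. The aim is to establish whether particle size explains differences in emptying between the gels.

Vessel contents will be photographed undisturbed before any material enters the diffraction instrument. Its dilution, stirring and pumping can break up sticky aggregates that survive rocking and remain behind the screen. Diffraction alone could therefore make a retained gel look fine enough to empty.

Each stopped vessel will be poured carefully into a wide tray and imaged promptly in its own liquid. Fragments moving jointly when the tray is tilted will be scored as one object, without software separation. Diameter will be calculated as 2√(area/π). The primary predictor of emptying will be the proportion of imaged area in objects larger than 1 mm.

The material will then be dispersed, photographed again and submitted for diffraction. Aggregation will be assessed from the ratio of area-weighted median diameters in the two photographs, since diffraction reports volume-based sizes. A ratio exceeding one by more than replicate scatter will suggest aggregation.

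This imaging scheme lacks validation, so a pilot will include a nonsticky gel to estimate incidental overlap. Conclusions will be limited to gentle rocking, as stronger mixing may remove the retention.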